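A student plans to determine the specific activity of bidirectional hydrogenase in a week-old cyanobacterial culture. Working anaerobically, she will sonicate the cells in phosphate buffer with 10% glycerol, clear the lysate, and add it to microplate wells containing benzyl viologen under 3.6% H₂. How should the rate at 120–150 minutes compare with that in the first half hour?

Her calculation counts only protein, but her pipette also delivers the liquid around it. Such liquid can hinder the very reaction used for measurement. In rapid Nanopore library preparation, adding more DNA extract can give a worse library, reportedly because one kit's elution buffer inhibits the reaction.

Her accompanying liquid is cell sap, which probably contributes small inhibitors or traces of oxygen. Untreated extracts tend to stop reducing the dye after about half an hour, so her late rate may well be near zero. Even her early rate is likely to understate what the culture's enzyme can do.

Working anaerobically may therefore not be enough, and she should desalt and then add a thiol. She should pass 0.5 mL of supernatant through a 5 mL desalting column equilibrated with anoxic buffer, measure the eluted protein, and adjust it to 0.5 mg/mL with fresh reduced glutathione at a final 2.5 mM. She can then expect about double the maximal rate, with over half of that persisting into her late window.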